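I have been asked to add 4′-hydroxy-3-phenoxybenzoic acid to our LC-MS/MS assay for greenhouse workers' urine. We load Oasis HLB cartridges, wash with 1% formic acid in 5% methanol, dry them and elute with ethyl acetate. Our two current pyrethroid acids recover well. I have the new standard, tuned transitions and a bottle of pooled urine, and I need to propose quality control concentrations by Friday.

Each peak comes from whatever binds to the cartridge, survives the wash, elutes and then ionizes. Our current acids manage all four, but that cannot vouch for a phenolic acid. With this procedure I should expect only about a tenth back from HLB, whereas Bond Elut Plexa may return nearly everything. Those estimates rest on little evidence, and polar neutrals can favor HLB, so I will put our entire panel through both.

Each sorbent gets blanks, three aliquots spiked before extraction and three spiked after it. My recovery is 100 × before area / after area. If the pool already contains the metabolite, I will spike a labeled analog.

To trace any loss, I will analyze the load effluent, the wash and a second elution with methanol. Then I will change the sorbent or eluent, since bigger spikes would do nothing for the workers' samples.

Concentrations come last. I will base them on fractional recovery times the matrix factor, which is after area / solvent standard area, checked in dilute and concentrated urine.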